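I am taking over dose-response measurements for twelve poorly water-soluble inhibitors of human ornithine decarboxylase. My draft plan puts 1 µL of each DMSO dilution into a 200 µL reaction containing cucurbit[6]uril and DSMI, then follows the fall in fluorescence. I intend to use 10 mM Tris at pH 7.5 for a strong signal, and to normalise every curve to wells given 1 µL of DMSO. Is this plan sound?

I should move detection to a second plate and dilute each reaction 100-fold into it. My draft leaves 0.5% DMSO with the reporter, about ten times the level that halves its signal. Most of the window would disappear, and normalising to vehicle wells cannot bring it back. Using 10 mM Tris instead of 50 mM does widen the window, but it will not prevent this interference alone. Aqueous stocks would be simpler if these compounds dissolved.

I will preincubate 1 µL of each dilution with 99 µL of enzyme at 178 ng/mL for 15 minutes at 37 °C, then start the reaction at that temperature with 100 µL of 200 µM ornithine. Timed 2 µL samples will go into 198 µL of 0.66 µM cucurbit[6]uril and 4 µM DSMI, where DMSO is only 0.005%. I will read them after more than 10 minutes in the dark.

This costs a transfer, extra reagents and the continuous traces, but it restores a usable window. Since IC50 values can shift between formats, I will run all twelve this way, with vehicle controls treated identically.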